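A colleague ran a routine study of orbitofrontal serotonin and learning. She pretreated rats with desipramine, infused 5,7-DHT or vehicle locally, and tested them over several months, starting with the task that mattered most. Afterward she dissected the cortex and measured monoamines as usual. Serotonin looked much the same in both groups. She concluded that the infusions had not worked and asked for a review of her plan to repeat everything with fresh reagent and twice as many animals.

Her assay looks just as it could after a successful lesion. Cortical infusion leaves most raphe cell bodies alive, and their axons probably grow back. Orbitofrontal serotonin can drop by around 80% at three weeks and still regain sham levels by about three months. Experience with medial prefrontal cortex would mislead her, because some depletion lingers there. Doubling the animals cannot expose a deficit that no longer exists.

She should keep all her behavioral data and operate on a small additional cohort, including shams, using the original procedure. Those brains should be taken in the postoperative week when her main task began. Group size is approximately 16 × (SD/difference)² + 1 for 80% power at a two-sided 5% level. Assuming an SD of 30 percentage points and an 80-point deficit, that means four per group before losses. Noradrenaline, dopamine and adjacent cortex should also be compared with shams.

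This would validate her technique, though not each original lesion. Since the pace of recovery is poorly mapped, any claim about her later tasks needs another collection at the matching time.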